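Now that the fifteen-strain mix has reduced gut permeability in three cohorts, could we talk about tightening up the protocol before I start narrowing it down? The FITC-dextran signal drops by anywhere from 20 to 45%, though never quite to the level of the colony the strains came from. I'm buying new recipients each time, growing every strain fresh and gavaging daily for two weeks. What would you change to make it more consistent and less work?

I'd switch to frozen, single-use doses and far fewer gavages. Three positive cohorts is a solid result, and that spread is unsurprising for FITC-dextran.

Grow each strain once, check its identity, and freeze at minus 80 in reduced PBS with 15% glycerol, both mixed and individually for later dropouts. Aim for about 10^8 CFU per strain per dose, checking viability after thawing. Try three gavages on alternate days, keeping your current readout day. Run one bridging cohort against the old protocol and vehicle, with strain-specific qPCR a week after the last dose. If strains wash out, dose two or three times weekly throughout.

Purchased mice bring different microbiota each time, so specify the same vendor barrier room, sex and age, and mix bedding before randomizing. Breeding your own pays off if this will run for many months. Use at least three or four cages per group and account for cage in the analysis.

For the assay, fix the fast at four hours, use one lot of 4 kDa dextran dosed by weight, and stagger gavages so that every mouse is bled after the same interval.

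Include source-colony mice each time and express results as the fraction of the gap closed. Adding a whole-stool arm to the bridging cohort will show whether the shortfall reflects missing organisms or the limit of adult transfer, but it needn't delay narrowing down. If single strains later fail, they may need partners your purchased mice lack, so rely on dropouts or retest them in antibiotic-treated source-colony mice, provided treatment durably abolishes the low permeability, with untreated and antibiotic-only controls from that colony.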